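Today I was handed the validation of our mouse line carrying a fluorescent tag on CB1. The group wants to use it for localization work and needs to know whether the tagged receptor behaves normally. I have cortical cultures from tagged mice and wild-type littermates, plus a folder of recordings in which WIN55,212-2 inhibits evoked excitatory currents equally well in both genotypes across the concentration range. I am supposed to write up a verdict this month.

What would a partly disabled receptor look like in that folder? It might look normal. WIN has high efficacy and probably needs only a small share of the receptors, so even its EC50 can hold steady while endocannabinoid signaling is nearly gone. My verdict has to rest on the natural agonist, 2-AG, and a partial agonist, THC.

I'll use cultures of both genotypes plated together. For 2-AG, I'll begin with 0.1–10 µM and adjust until both curves flatten. A wild-type EC50 around 0.4 µM is my rough guide. For THC, I'll cover 0.01–1 µM. I must hold stimulation at 0.1 Hz, or I could shrink THC's effect myself. I'll rerun WIN at that rate and also measure depolarization-induced suppression of excitation (DSE).

Each response becomes 100 × (1 − drug amplitude/baseline amplitude). Logistic fits will give me EC50s and maxima to compare. If THC does too little to fit, I'll use two-way ANOVA over the concentrations both groups received.

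Weak 2-AG responses could also reflect quicker breakdown. In that event, I'll repeat a submaximal concentration after 1 µM JZL184, using longer DSE as proof of the block. A surviving gap would count against degradation. To look for a broader presynaptic problem, I'll test A1 receptors with 10 nM cyclopentyladenosine and the partial agonist capadenoson at 30 nM.

If 2-AG and THC both fall short, I'll report reduced CB1 function, without claiming fewer receptors. If all three agonists match, I can pass the receptor at excitatory synapses, and any DSE deficit would suggest a supply problem. Inhibitory terminals can carry much more CB1 and need their own recordings.

This reasoning rests on limited culture work, with mixed results among labs. I'll check whether the agonists actually diverge here, using independent litters.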